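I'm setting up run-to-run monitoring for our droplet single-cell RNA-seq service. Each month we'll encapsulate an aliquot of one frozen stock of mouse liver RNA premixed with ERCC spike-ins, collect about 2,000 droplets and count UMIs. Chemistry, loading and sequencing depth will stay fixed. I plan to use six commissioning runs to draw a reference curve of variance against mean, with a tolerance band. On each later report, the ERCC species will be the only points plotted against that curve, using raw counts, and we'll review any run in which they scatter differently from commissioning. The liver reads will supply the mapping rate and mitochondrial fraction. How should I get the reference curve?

Every droplet samples the same RNA solution, so both liver transcripts and spike-ins should show only technical variation. That makes it tempting to fit the curve to everything, since thousands of liver genes would give a much smoother line than a few dozen detectable ERCC species.

Imagine, though, that healthy runs kept falling outside that band. Depth and loading would be poor explanations because you are fixing them. Stock degradation could cause a gradual drift, but single-use frozen aliquots should limit it. Sampling error should be small with 2,000 droplets, except for the rarest species.

The likelier cause would be that the curve describes liver RNA while the plotted points are ERCCs. At low counts, both should sit near the Poisson line, where variance equals mean. At higher counts, differences in capture between droplets add variance that grows roughly with the mean squared. Droplet volume affects both alike, but the synthetic transcripts have short poly(A) tails and different sequences, so they may respond differently to variation in beads and reverse transcription. Premixing doesn't guarantee a shared curve, although results differ between labs on whether ERCCs are noisier than endogenous transcripts.

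That mismatch is plausible enough to design around, particularly because abundant spike-ins will be your most informative points. Liver genes would dominate a combined fit, and their extra precision buys little when the curve needs only one free parameter.

I would fit the reference to the raw ERCC counts alone. Calculate each species' mean and variance within each commissioning run, then fit variance as the mean plus a constant times the mean squared, working on log axes. Set the band from the ERCC residuals across all six runs, letting its width vary with abundance. Keep the species list and barcode selection rule fixed, and check the band by leaving out each run in turn to see whether it passes. I am confident this is the right reference, although six runs will establish its tolerance only roughly.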